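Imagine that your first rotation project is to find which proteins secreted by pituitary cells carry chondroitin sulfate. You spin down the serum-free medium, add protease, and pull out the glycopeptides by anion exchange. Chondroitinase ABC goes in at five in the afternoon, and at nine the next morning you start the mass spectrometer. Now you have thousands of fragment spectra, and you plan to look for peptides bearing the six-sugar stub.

But what else in that medium is negatively charged? Nucleic acids are. You enriched them too, and they inhibit your enzyme, sometimes so strongly that most stubs still have eight sugars in the morning. Your search would never report those. So give the desalted material two hours of benzonase at 37 °C with magnesium, heat it, wash the pieces through an ultrafilter, and then add chondroitinase. For data already collected, also search stubs longer by steps of 379.1115 daltons, allowing sulfates. The evidence is limited, so check aliquots with and without nuclease.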